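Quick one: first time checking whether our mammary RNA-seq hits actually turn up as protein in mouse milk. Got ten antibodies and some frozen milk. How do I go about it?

I'd run westerns on skimmed milk. Thaw it on ice, dilute about fivefold in PBS with protease inhibitors, and spin at 3,000 g for 15 minutes at 4°C. Collect the liquid beneath the fat and repeat. Keep the cream and pellet, since membrane proteins often travel with fat globules.

Measure protein by BCA and try 5, 15 and 30 µg of a pooled sample with each antibody, starting at the datasheet dilution or 1:1,000 overnight at 4°C. Include lactating mammary lysate as a positive control, check transfer with Ponceau, and block with BSA or fish gelatin, since antibodies may recognize the cow proteins in milk blocker. Run a secondary-only control too, because anti-mouse secondaries detect milk immunoglobulins near 50 and 25 kDa. Then repeat on at least three dams, ideally at your RNA-seq lactation stage.

Caseins can swamp targets around 20 to 45 kDa. If they do, precipitate them at pH 4.6 with dilute acetic acid, spin, and blot both the neutralized whey and the pellet.

A band at the expected size is good evidence, though glycosylation can shift it, and freezing releases proteins from cells in the milk. A blank means little unless the positive control works. For those targets, or if several antibodies are unvalidated in mouse, send whey and cream for mass spectrometry.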